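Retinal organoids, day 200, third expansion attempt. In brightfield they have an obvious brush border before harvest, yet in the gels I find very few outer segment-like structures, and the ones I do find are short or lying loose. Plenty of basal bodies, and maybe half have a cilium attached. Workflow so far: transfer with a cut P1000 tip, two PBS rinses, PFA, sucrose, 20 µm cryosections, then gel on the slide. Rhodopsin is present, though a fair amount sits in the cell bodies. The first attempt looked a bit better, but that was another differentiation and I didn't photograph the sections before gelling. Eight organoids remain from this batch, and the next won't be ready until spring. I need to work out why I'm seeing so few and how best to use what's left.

I suspect you are shearing them off before gelation, since loose fragments suggest breakage. Immaturity may contribute, as the brush border includes inner segments and rhodopsin in cell bodies is common in organoids. Sectioning also truncates cilia.

1. Stain leftover sections, unexpanded, for rhodopsin, peripherin-2 and ARL13B. Plentiful outer segments would implicate the gel steps, while few would mean earlier loss or immaturity.
2. Photograph two organoids live and after every step. Fix them in their well by adding an equal volume of 8% PFA in PBS for 30 minutes, skipping the rinses. Exchange liquids gently, and move them with a spoon.
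3. Gel one whole, with overnight anchoring and a few hours in cold monomer without initiators, then slice the gel so the border is supported during cutting. Cryosection the other, staining some sections directly and expanding their neighbors.
4. Compare them. If the whole organoid is better, freezing or sectioning is responsible. If both improve, it was handling. If all are sparse despite an intact border, suspect immaturity. If only unexpanded sections look good, stabilize the membranes by adding 0.1% glutaraldehyde, or by using PFA alone for longer, 4% for 3 hours then 2% for 24 hours. That schedule is for adult dog retina and may not suit organoids, so check expansion and staining on one first.
5. Use up to four with the best method, and keep two growing for another month, or fix one for EM if you need to confirm discs.

Score outer segments per basal body, using equatorial sections where they lie in plane.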